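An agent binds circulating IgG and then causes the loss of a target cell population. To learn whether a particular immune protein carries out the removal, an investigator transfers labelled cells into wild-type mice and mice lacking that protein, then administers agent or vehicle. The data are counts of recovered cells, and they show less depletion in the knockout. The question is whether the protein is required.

Recovery reflects both ordinary cell survival and treatment. Dividing by matched vehicle recovery removes the former, giving depletion D = 1 − (treated target recovery / mean vehicle recovery).

Because the active material is a complex, D depends on both effector status and the antibody pool. Call the wild-type pool W and the knockout pool K. The observed gap is D(present, W) − D(absent, K). Adding and subtracting D(absent, W) gives:

Gap = [D(present, W) − D(absent, W)] + [D(absent, W) − D(absent, K)].

The first bracket is the effector's contribution. The second arises solely from antibodies, which lifelong gene loss can alter, and it can make up the entire gap. Equal total IgG does not make it zero, because subclasses differ in activity. Supplying both genotypes with ample, identical IgG should shrink it, which leads to this procedure.

1. Cross genotype, agent or vehicle, and presence or absence of supplement. Of these eight groups, the four supplemented ones matter most.
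2. Pre-bleed for total IgG and subclasses.
3. Give all supplemented animals one polyclonal batch. For protein A, use 1 mg of human IgG intraperitoneally, 24 hours before transfer. Monoclonals can cause fatal reactions on challenge.
4. Transfer one labelled donor pool, ideally including non-target cells, and challenge four hours later.
5. Harvest once deletion is complete, at 72 hours for protein A, so that counts reflect extent rather than speed. Confirm serum IgG.
6. Compute D within each genotype and IgG condition, estimate the gap with a confidence interval, and verify that IgG alone does not deplete.

A remaining gap makes a direct role more plausible. Closure means that the protein is not required under these conditions, although abnormal knockout antibodies remain an inference until measured. The evidence behind this approach is limited, so cross-check with a downstream knockout and acute effector depletion in wild-types. Since supplementation might also mask a small contribution, repeat with a submaximal challenge when partial effects matter.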